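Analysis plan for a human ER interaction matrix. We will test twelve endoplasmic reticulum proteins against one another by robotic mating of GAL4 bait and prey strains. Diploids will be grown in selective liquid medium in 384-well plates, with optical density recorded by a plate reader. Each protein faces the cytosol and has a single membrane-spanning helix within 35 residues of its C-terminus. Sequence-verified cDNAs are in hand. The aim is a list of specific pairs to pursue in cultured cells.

The primary analysis will use full-length proteins, with N-terminal GAL4 domains and native stop codons. Such anchored fusions can activate nuclear reporters selectively. A matrix of soluble domains alone could miss real partners, because the anchor region may form the binding surface or position the proteins.

Each gene will also be cloned to stop just before its helix. Every pair will be scored intact, with each member truncated, and with both truncated, in both orientations, under histidine selection and the stricter adenine selection. Controls will be empty vectors and an unrelated tail-anchored ER protein, since soluble controls cannot expose sticky helices.

Growth confined to anchored pairs, with negative controls and deletions detectable by immunoblot, will be called anchor-dependent. That does not establish helix contact, because deletion also changes localization. Growth of doubly truncated pairs will mean that the cytosolic domains suffice. Growth with the unrelated control will be flagged as probable stickiness. Pairs that never grow will remain unresolved and go to split-ubiquitin testing.

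Support for this design comes mainly from one plant protein family, so we assume no hit rate. Positives will require co-localization and reciprocal co-immunoprecipitation with N-terminal tags.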